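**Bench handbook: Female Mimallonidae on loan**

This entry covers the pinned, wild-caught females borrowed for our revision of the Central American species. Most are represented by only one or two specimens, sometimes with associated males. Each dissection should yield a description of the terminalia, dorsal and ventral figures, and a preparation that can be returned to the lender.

1. Photograph any male's deciduous genital setae first, for reference. Use separate equipment to prevent carryover.
2. Slide the macerated female abdomen into clean water without pressing it. Pouches by the papillae anales may hold apparently male-derived setae that resemble dirt.
3. **Take publication-quality stacks of both surfaces before extending, brushing or flushing.** Extension by itself can largely empty a pouch, so later pictures may mislead.
4. Log fullness by the moth's left and right, because uneven filling can imitate anatomical asymmetry.
5. Draw the soft segments out slowly and collect what emerges by side, so its source stays known. If there are no pouches or lodged material, proceed routinely.
6. Rephotograph and compare. Support for this precaution is limited, and the comparison reveals whether your specimen lost anything.
7. Check saved setae against both sexes' for dimensions and shape, and look for sockets, since they could be her own. Never infer virginity from empty pouches.
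8. Clean, stain lightly and take final figures, sparing sacs on the apophyses. Return the preparation in glycerol with its vials so others can reexamine it, and figure both states if they differ.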